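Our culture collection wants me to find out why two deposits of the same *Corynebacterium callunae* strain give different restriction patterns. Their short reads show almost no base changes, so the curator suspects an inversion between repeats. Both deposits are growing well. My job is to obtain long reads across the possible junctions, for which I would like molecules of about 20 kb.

What worries me most is opening the cells without losing those junctions. If this species behaves like *C. glutamicum*, grinding will leave roughly 2–8 kb, and an extended detergent soak will get me very little.

For that relative, Zymolyase plus detergents can reach my target. I would normally pass over a yeast glucanase, since its substrate is missing, but the bottle also holds protease. That's a plausible explanation rather than a demonstrated one, and I can't assume it carries across species. I'll start with one deposit and include a tube lacking enzyme.

For cells from 25 ml, I need 2 ml containing 2% (w/v) SDS, 2% (v/v) Tween-80, 2% (v/v) Triton X-100, 250 mM NaCl, 5 mM DTT, 2 mM EDTA, 1 mg/ml RNase A and 30 units of Zymolyase 100T. I'll book the 50°C block for 30 minutes and the 37°C block for the following 3 hours. Then I'll extract by inversion with phenol:chloroform:isoamyl alcohol and precipitate with isopropanol. Fluorometry and a pulsed-field gel will decide whether I continue.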